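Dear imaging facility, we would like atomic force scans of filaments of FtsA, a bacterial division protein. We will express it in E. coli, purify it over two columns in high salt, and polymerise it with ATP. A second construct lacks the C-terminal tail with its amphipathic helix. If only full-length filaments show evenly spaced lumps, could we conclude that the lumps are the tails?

Dear colleagues, that conclusion would rest on surface relief, with nothing to say what lies inside. Material trapped in a sample is easily read as part of its architecture. In gel imaging, for example, software takes stray droplets within pores for walls and reports the pores as too small.

Your error would run the other way, adding bulk. The tail is a membrane anchor, so it might collect host lipid at each subunit, and you would credit the whole lump to a short stretch of protein.

We don't know that FtsA does so. However, yeast septins show regularly spaced clusters that are probably E. coli lipid, even after detergent lysis, strong salt and two affinity steps. Your result would show only that the lumps require the tail, as both the tail and its passengers would. Please extract each construct with chloroform and methanol, alongside a buffer blank. Identify any phospholipids by thin-layer chromatography, and measure phosphorus in the washed organic phase, since nucleotide would inflate a total reading. Until that is done, describe any tail-dependent lumps that merge as "putative co-purified lipid clusters".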